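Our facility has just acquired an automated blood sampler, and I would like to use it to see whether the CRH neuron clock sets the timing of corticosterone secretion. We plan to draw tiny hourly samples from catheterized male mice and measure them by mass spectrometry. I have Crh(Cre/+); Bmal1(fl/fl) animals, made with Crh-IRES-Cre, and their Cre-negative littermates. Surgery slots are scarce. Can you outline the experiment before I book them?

Hormone profiles can reveal a clock's role only if the cells have actually lost that clock, and one copy of Crh-IRES-Cre can leave BMAL1 in paraventricular CRH neurons. Your present mice would probably give normal rhythms and falsely suggest that the clock is dispensable. Finer sampling cannot fix that, so use them as breeders.

1. Intercross Crh(Cre/+); Bmal1(fl/fl) mice. A quarter of the pups will be Crh(Cre/Cre), and these are your knockouts. The half with one copy and the quarter with none are controls.

2. Genotype for both the knock-in and wild-type Crh alleles. A Cre band alone looks the same with one copy or two.

3. Raise Crh(Cre/Cre); Bmal1(+/+) mice from the parental line. These test for side effects of the insertion, which is the usual reason for keeping Cre heterozygous. If they are abnormal, or the insertion disables Crh, do not use the homozygous design.

4. Verify deletion before expanding or booking surgery, because the evidence is limited and findings elsewhere are mixed. Give intraventricular colchicine to spare floxed mice with one or two copies, perfuse 24 hours later, and co-stain CRH and BMAL1. Knockouts should lack BMAL1 in CRH neurons, retain it in neighboring cells and the suprachiasmatic nucleus, and have normal CRH neuron counts.

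5. After surgical recovery, a week of habituation and a day of darkness, sample in continued darkness for three days, within blood volume limits. Light cycles can drive these neurons even without BMAL1.

6. For each mouse and day, divide mean corticosterone at circadian times 10–18 by that at 22–6, where 12 is subjective dusk. These windows suit feces, which lag blood, so check them against your control profiles. Assess peak clustering with a Rayleigh test, since averaging hides scattered peaks.

7. Pool controls only if they retain BMAL1 and have similar rhythms.

Look for lower, scattered peaks with unchanged troughs. CRH cells elsewhere are also affected, so a paraventricular claim needs local manipulation.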